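Seeing that C58/J mice rest cooler than the standard laboratory strain, a hasty reader might decide that the standard warming-chamber setting could not overheat them. It does, possibly because they are so active. The gap between chamber and body temperature differs by strain.

Vessel-tracing software likewise carries expectations from its training photographs. Given fluorescent skin images, it can split a wide vessel into many false branches, perhaps because the width and texture are new to it. In each case, a conversion worked out on one class is mistaken for a constant.

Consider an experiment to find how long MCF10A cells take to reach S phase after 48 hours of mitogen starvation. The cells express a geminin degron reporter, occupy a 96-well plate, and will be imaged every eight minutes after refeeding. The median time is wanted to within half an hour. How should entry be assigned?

The ready-made conversion, that reporter onset equals entry, belongs to cycling cells. They correspond to the standard mice and the training photographs, while refed cells are the new class. How that class differs must be learned by measurement: in starved MCF10A, detectable EdU follows onset by roughly an hour. The estimate rests on little replication and its cause is unsettled, but calling entry an hour early would be twice the permitted error.

Therefore determine a delay for these conditions. Film refed and cycling wells, label with EdU for 10–15 minutes, and fix directly. Sort cells into 20-minute bins by time since onset, aiming for more than 50 in each. The delay is the time at which median EdU lastingly exceeds G1 background, and should be about zero in the cycling wells. If refeeding were at hour 2 of the movie, onset at hour 15 and the delay one hour, entry would be estimated at 15 + 1 − 2 = 14 hours after release.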